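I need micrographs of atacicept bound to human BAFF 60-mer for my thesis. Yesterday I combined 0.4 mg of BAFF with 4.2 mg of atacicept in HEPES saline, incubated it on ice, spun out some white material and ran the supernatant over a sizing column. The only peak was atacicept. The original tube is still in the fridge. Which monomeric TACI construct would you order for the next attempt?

Before ordering anything, warm that tube. BAFF 60-mer with excess atacicept precipitates almost completely on ice, so your spin probably removed the complex. The solid looks permanently crosslinked, but at room temperature it redissolves into intact, coated particles.

Resuspend it in room-temperature 20 mM HEPES pH 8.2, 130 mM NaCl. Repeat the chromatography with the column, buffer and collector at room temperature, and keep the early peak off ice until staining. If the stored pellet resists, chill and rewarm a small fresh mixture before giving up on atacicept.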